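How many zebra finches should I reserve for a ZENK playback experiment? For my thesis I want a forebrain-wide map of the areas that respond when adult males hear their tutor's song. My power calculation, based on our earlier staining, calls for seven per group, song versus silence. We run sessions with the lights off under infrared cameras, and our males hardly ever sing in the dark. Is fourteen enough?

The usual design compares every nonsinging listener with silent controls, but it overlooks the hopping that song provokes even with the lights off. Hopping induces ZENK right beside the song nuclei, so part of your apparent auditory map could be a movement map.

Your seven must therefore be seven birds that stayed awake, silent and nearly motionless. Film some trial playbacks, find the proportion p that manage this, and reserve 7/p for song. Expect fourteen or more for that group alone, plus spare controls. The loss rate is poorly established, so check it in your colony.

Then put the video to use. With treatments concealed, count each male's hops, steps and wing movements over the session and the prior hour. There is no accepted threshold, so choose one from resting controls before viewing tissue and enforce it in both groups. Build the auditory map from males that pass, and show the movers separately. State how many failed, because selecting quiet sitters may favor weak responders. Pool everyone only if you want the whole response to song, behavior included.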